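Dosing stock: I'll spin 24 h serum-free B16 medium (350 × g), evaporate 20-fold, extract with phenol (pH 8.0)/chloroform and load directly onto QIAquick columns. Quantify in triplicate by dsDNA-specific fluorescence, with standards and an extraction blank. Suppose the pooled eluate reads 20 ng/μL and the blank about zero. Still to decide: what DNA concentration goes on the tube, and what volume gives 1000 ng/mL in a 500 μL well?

Let's start with what else could be in the tube. Phenol at pH 8 leaves RNA in the aqueous phase, and silica can retain it. However, a dsDNA-selective dye typically gives RNA roughly 1% or less of the DNA signal. Even with equal masses, we would over-read by only about 0.2 ng/μL, and a 10% error would need around a tenfold RNA excess. That is unlikely after a day of exposure to released RNases, followed by evaporation and a column that retains short fragments poorly. RNA could matter when we interpret a biological effect, which a DNase-treated aliquot would test, but it barely moves this number.

Next we check whether anything saturates. A 50 μL eluate at this reading holds about 1 μg, against a column capacity of roughly 10 μg. Binding depends on salt and pH, so concentrated medium without binding buffer could give poor recovery. But we measure after elution, so any loss is already counted, and the blank argues against reagent fluorescence.

We label the tube 20 ng/μL dsDNA. The well needs 1000 ng/mL × 0.5 mL = 500 ng, so we add 25 μL of stock to 475 μL of medium, with the same 5% of extraction blank in the control wells.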